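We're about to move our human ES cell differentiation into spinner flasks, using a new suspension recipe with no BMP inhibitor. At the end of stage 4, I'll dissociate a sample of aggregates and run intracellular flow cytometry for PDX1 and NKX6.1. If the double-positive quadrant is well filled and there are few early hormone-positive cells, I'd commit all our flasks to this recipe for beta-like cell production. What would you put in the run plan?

A quadrant gate is the customary checkpoint, but it cannot show whether the cells inside it also have an intestinal program. In at least one protocol without BMP inhibition, NKX6.1+ progenitors express CDX2 and give very few C-peptide+ cells under an induction that works well on other progenitors. The intestinal program may be responsible, or those cells may need different cues. Having few early endocrine cells offers no comfort either, as a productive protocol can make more of them than a failing one.

Start with one pilot flask. Put CDX2 in the same tube as PDX1 and NKX6.1 at the end of stage 4, and stain definitive endoderm as a negative control. Gate live single cells, then PDX1+/NKX6.1+ events, and report the CDX2+ share of that gate. Don't use CDX2 across the whole sample, because productive cultures can contain CDX2+ cells that are largely NKX6.1-negative.

On the same day, move sister aggregates into your own endocrine induction. Measure NEUROD1 and NKX2.2 three days later, since there is no established CDX2 cutoff to rely on. Keep the rest going and count C-peptide+/NKX6.1+ cells. If you get as many as you need, keep the recipe regardless of CDX2. If induction is poor with little co-expression, troubleshoot the induction recipe first.

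If induction is poor and much of the gate is CDX2+, add 50 ng/mL Noggin from the end of definitive endoderm to the end of stage 4. In the protocol known to have this problem, that keeps PDX1 and NKX6.1, reduces CDX2 and increases beta-like cell yield, though you shouldn't budget for complete recovery. Run an unmodified flask in parallel, because stage 2 Noggin cuts progenitor formation in some line and protocol combinations.

Take both flasks through induction even if CDX2 drops, since it can fall without any gain in output. Scale up whichever gives more C-peptide+/NKX6.1+ cells per flask.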